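A cell biologist would naturally assume that mouse fibroblasts immortalized with large T, an inhibitor of the damage regulator p53, cannot induce p53's target genes. Under severe, sustained DNA damage they can, probably because some p53 escapes restraint. Whenever machinery is inhibited but still present, its output needs measuring.

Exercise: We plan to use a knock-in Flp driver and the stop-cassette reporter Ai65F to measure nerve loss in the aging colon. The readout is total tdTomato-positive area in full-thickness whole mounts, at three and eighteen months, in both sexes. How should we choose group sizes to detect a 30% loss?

Solution: The readout treats a restrained gene as silent, yet restraint can leave activity that raises the baseline. The cassette corresponds to large T and tdTomato to the target genes, though no shared mechanism is implied. If constant background supplied half the area, a 30% loss would appear as 15%, leaving your groups too small.

Limited evidence shows that Ai65F can label gut, bladder and tracheal vessels without Flp, for unknown reasons. First image reporter-only colons at both ages, matching copy number, staining and exposure. Identify vessels with lectin and exclude shared labeling. Check coverage against transcripts too, since a cross can miss most expressing neurons in some ganglia. Then calculate group sizes from the Flp-dependent nerve area.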